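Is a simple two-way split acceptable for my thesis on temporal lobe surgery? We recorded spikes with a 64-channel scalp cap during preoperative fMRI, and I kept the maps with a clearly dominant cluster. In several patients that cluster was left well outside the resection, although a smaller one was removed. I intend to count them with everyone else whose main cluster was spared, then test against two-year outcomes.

Yes, go ahead. Such cases need setting aside as indeterminate when electrodes are inside the head during scanning, because contacts suppress nearby signal and can make the real focus look secondary. You used a scalp cap, so that reason to distrust the ranking is absent.

Count a spared dominant cluster as discordant whether or not a smaller one was removed, and apply Fisher's exact test against Engel I–II versus III–IV. Predictive performance varies between labs, so check your own negative predictive value and its confidence interval before drawing clinical conclusions.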